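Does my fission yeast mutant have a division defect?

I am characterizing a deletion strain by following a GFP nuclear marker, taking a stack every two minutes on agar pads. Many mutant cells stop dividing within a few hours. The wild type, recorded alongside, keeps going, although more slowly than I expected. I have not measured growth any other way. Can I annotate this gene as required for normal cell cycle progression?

Not yet. The deletion might simply leave cells less able to cope with blue light, so equal exposure could harm your strains unequally. Your slow wild type makes this more worrying.

Prepare duplicate pads of both marked strains. Film one pair and keep the other dark at the same temperature. After the same interval, score the fraction of cells that have formed microcolonies. Whatever disadvantage the mutant retains without filming belongs to the deletion. If ample counts show essentially none, report an imaging-dependent arrest, lower the exposure and check that division recovers.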